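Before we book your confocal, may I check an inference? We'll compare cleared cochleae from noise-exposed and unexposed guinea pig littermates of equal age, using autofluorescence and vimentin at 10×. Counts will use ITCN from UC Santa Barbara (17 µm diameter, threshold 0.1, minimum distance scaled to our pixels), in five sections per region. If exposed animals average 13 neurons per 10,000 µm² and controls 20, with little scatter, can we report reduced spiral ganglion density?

Age-related loss is the first alternative a referee would offer, and your age matching removes it.

You are also trusting software to decide what is a cell, which can inflate results when its acceptance limit is too lax. With ITCN, that happens at threshold 0.0, reportedly the fixed value in the ImageJ website's version. Counts then reach about 1.6 times the manual figure, probably through weak peaks, and need multiplying by about 0.63.

Both your groups, though, will be counted with the other version at 0.1, in the species, label and optics for which that setting tracks hand counts. So yes, that outcome would support a density about a third lower in exposed animals. Run your usual statistics and report the values as they stand, with no conversion.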